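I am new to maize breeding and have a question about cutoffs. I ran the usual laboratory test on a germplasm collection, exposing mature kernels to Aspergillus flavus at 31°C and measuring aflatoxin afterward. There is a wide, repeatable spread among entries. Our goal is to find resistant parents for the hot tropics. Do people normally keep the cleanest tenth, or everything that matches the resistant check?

Either rule will give you a shortlist, but everything on it needs to pass a hotter test before becoming a parent.

It is easy to assume that a temperature ideal for aflatoxin formation must be the toughest challenge. That overlooks the other living partner. At 35°C the fungus loses little of its capacity, while the kernel may lose so much resistance that your cleanest entry resembles your dirtiest. This rests on limited material under constant temperatures, so treat it as a possibility to check in your own collection.

Start with field and storage records for your region, and pick an upper temperature, using 35°C as the default. Run the shortlist at that setting and at 31°C during the same week, along with resistant and susceptible checks and killed kernels.

Keep the rest identical. Flasks with breathable stoppers, each holding 10 g of whole, live kernels at 25% moisture, work well with a five-day incubation. Use an isolate from your target area, replicate at least three times, and repeat the run. Assess sporulation too, because a kernel with few spores can still be heavily contaminated.

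For the analysis, fit log(toxin) = entry + temperature + entry × temperature, with run as a block. Compare entries within temperatures, write down the higher mean for each, and sort from lowest to highest. Apply your cutoff to that column. If nothing looks good, bring in other germplasm.

Expect distinct checks at 31°C, but do not throw out a warm run where they overlap. That could be exactly the failure you are looking for, especially if toxin climbed only in living kernels. Low readings in the killed ones would instead suggest that the fungus was held back.

Lastly, try your picks separately with a shallow nick above the embryo, and plant field trials. Intact laboratory kernels cannot vouch for damaged grain or standing crops.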